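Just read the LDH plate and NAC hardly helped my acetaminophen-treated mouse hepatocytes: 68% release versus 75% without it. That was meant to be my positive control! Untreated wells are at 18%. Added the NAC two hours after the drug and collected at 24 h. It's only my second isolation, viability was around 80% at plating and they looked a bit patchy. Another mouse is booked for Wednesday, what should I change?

Your NAC probably went in too late, as mouse hepatocytes lose most of their glutathione within about two hours. Stressed cells and a high dose would narrow that window further. On Wednesday:

1. Add fresh 10 to 20 mM NAC, adjusted to pH 7.4, together with the drug. Keep a two-hour arm for comparison.
2. Try 2.5, 5 and 10 mM acetaminophen, aiming for 40 to 50% release.
3. Aim for 90% viability, using a Percoll cleanup if needed. Plate evenly on collagen, wash off unattached cells after three hours and treat promptly, since CYP activity fades.
4. Read at 12 and 24 hours, including NAC alone and full lysis controls.

If simultaneous NAC still fails and untreated release stays high, work on the isolation, starting with gentler collagenase digestion.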